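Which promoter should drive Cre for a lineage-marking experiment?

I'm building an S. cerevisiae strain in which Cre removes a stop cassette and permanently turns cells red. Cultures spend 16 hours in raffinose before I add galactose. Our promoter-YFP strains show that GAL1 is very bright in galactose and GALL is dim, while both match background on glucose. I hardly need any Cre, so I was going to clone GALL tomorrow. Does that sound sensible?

**Best answer:** Both strains read as background because glucose brings in Mig1, which masks differences between these promoters. During your 16 hours in raffinose, silence depends on Gal80 inhibiting Gal4. Complete inhibition takes two adjacent Gal4 sites, and GALL keeps only one of that pair. This is probably why it leaks more than GAL1 while reaching only about a fiftieth of the induced level.

Clone full-length GAL1 and integrate one copy. If you get too much Cre, try a briefer pulse or a destabilized version.

To confirm the choice, make sure your YFP strains are single-copy and have no degron, which would hide low expression. Grow them to steady state in raffinose and calculate:

Leak = (raffinose signal − raffinose blank) / (induced GAL1 signal − galactose blank).

The blanks are cells without YFP.

That ratio isn't a recombination rate. Maintain the Cre strain on glucose, then count red cells after raffinose growth and in a no-galactose culture at the end. If there are too many, cut the raffinose time or use hormone-gated Cre.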